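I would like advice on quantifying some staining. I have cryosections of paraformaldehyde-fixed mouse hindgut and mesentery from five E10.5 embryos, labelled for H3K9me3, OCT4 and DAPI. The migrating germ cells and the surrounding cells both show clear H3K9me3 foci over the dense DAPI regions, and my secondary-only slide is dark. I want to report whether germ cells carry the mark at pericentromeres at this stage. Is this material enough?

Your embryos are at E10.5, when H3K9me3 is detectable in germ cells with ordinary fixation, and your images bear that out. The time to worry is about a day later. Around E11.5, routinely fixed germ cells can look falsely negative beside well-stained somatic cells, which calls for post-fixing slides for 30 minutes at 37 °C and checking nuclear spreads. You have an earlier stage and a positive signal in the cells of interest, so use the slides you have.

Acquire all images with the same settings and avoid saturation. Outline nuclei using DAPI, classify them by OCT4, and subtract background. Measure mean H3K9me3 intensity across each nucleus and within the above-background regions that coincide with dense DAPI. Summarise each cell type per embryo, so that your sample size is five, and show the secondary-only control beside representative nuclei.

You can take the overlap at face value and report that these migrating germ cells carry pericentric H3K9me3. Keep the statement to the stage you examined.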